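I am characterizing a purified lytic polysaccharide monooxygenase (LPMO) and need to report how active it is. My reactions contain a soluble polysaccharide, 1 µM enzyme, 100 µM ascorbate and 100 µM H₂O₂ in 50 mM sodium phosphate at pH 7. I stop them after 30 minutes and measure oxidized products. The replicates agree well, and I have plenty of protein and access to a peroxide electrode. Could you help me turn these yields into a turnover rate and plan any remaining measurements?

An endpoint yield builds up through three processes. Ascorbate reduces the copper, the reduced enzyme makes roughly twenty cleavages before needing reduction again, and damage gradually removes active enzyme. In some LPMOs, phosphate slows reduction about tenfold and hastens inactivation while sparing the initial rate. Dividing your yield by 30 minutes could therefore mistake a short life for slow catalysis.

1. Prepare phosphate, MOPS and Bis-Tris at matched pH and temperature, with MOPS as the reference.

2. Titrate 0–500 mM phosphate into MOPS containing 2 µM enzyme, 1 mM 2,6-dimethoxyphenol and 50 µM H₂O₂. Read initial slopes at 469 nm. Inhibition here does not establish slower polysaccharide cleavage.

3. Record complete electrode traces with polysaccharide in each buffer, starting with 100 µM ascorbate and 50–100 µM H₂O₂. This is the most valuable step. Dilute the enzyme until the initial slope is resolved, to about 50 nM if it is fast.

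4. If a trace flattens with peroxide remaining, add fresh enzyme. Renewed consumption indicates inactivation.

5. Vary ascorbate from 25 to 800 µM, then vary substrate separately. A buffer gap that widens as either falls suggests limiting reduction, although this pattern is inferred for phosphate from cyanide inhibition. At high ascorbate, copper from damaged enzyme can generate extra peroxide and inflate yields.

6. If possible, follow reduction by anaerobic stopped-flow fluorescence. The slope of the observed rate constant against ascorbate concentration is k_red. Reduction is unlikely to limit when k_red × [ascorbate] greatly exceeds v/n, where v is turnover per enzyme and n is cleavages per reduction.

Report reduction, initial rate and total turnover separately, naming the buffer each time. Do not apply a correction factor to your existing yields. The evidence is narrow, and some LPMOs barely respond to phosphate, so yours needs its own comparison.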